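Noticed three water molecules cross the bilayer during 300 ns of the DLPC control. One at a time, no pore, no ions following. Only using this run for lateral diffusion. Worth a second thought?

No, that's normal. Water crosses intact bilayers one molecule at a time, and DLPC is thin enough that you should expect some crossings in 300 ns. With no pore or ion leakage, the run is fine to use for lateral diffusion.

What will affect that number is the analysis. Discard the stretch before the area per lipid settles, unwrap the trajectory with a method that handles box fluctuations if you ran at constant pressure, and remove each leaflet's center-of-mass motion, since leaflets sliding past each other inflate the result. Then fit the lateral mean squared displacement where it is linear, typically from lag times of 10 to 20 ns out to about 50 ns, and divide the slope by four. Shorter lags are subdiffusive and much longer ones are noisy. Something on the order of 10 µm²/s is reasonable for fluid DLPC, depending on temperature and force field, and comparing the two halves of the run gives a rough sense of the uncertainty.

Keep the box size and thermostat the same between this control and the systems you compare it with, because small periodic boxes and Langevin friction both slow diffusion.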